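Immunostaining is meant to show where a protein lies in a cell. Yet after stress, one antibody places the protein mTOR on lysosomes and another in granules. Each possibly reaches its binding site in only one pool, though cross-reactivity remains an alternative.

Photoelectron spectroscopy tracks excited molecules by knocking out electrons with light. An intermediate state can leave no trace, possibly because the pulse is too low in energy to ionise it. Both probes work convincingly on one state of their target while apparently overlooking another.

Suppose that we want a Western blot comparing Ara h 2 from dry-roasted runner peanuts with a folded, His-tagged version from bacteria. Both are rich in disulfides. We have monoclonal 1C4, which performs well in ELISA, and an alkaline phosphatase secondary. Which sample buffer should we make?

Here 1C4 is the probe, and the two preparations are the pools or states. If it responds only to the bacterial one, we might declare the authentic protein missing or misfolded.

This can indeed happen when reductant is omitted: 1C4 detects the recombinant, while the roasted-peanut lane stays blank. The mechanism is unknown, but whereas the other cases call for a second probe, this one yields to reducing the sample, despite what the fold and ELISA might suggest. Make 4× buffer with 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue. Add one volume to three of sample, heat at 95 °C for 10 minutes, and load 2 µg. Expect two natural bands near 16–18 kDa, with the tagged protein slightly higher.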